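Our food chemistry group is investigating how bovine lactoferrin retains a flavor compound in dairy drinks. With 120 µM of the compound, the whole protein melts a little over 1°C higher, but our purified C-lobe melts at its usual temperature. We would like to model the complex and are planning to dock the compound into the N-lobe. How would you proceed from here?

Hold off on docking, because even detergent sticking loosely to a lobe can create that pattern. Repeat the melts on both preparations, adding a separate 120 µM CHAPS condition with the same buffer and solvent, and subtract the vehicle values. If CHAPS imitates your flavor compound, the melts have not located a pocket. This control behaves differently from lab to lab, and melting temperatures may fall or rise, so check the direction and extent with lactoferrin itself. Dock only after a separate technique, such as surface plasmon resonance, shows binding that levels off at a believable stoichiometry and depends on the N-lobe.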